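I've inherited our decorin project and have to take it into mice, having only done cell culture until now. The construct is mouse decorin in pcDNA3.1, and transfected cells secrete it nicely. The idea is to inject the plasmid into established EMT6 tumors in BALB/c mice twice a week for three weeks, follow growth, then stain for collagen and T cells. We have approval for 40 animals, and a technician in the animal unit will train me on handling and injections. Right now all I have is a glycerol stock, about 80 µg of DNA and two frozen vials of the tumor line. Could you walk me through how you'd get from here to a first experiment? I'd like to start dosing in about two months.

Two months is workable. I'd spend ten mice on an expression pilot and 30 on the main study, because the biggest risk is that naked plasmid transfects tumors poorly.

- In weeks 1 and 2, streak the stock, sequence the plasmid, obtain empty pcDNA3.1 and start animal training. Thaw one EMT6 vial, arrange mycoplasma and required pathogen testing, and bank ten vials. Book female BALB/c mice, 6 to 8 weeks old, allowing a week to acclimatize.
- In weeks 2 to 4, make or order endotoxin-free DNA. Six 50 µg doses for ten mice is 3 mg, so get at least 5 mg of each plasmid, about one gigaprep each. Even kit DNA that passes an endotoxin test can carry immunostimulants that slow tumors. As a cheap precaution, give both plasmids three Triton X-114 phase extractions, then precipitate with isopropanol, wash with 70% ethanol and allow one to two days to redissolve. Freeze aliquots at 1 mg/mL in saline.
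- In weeks 4 to 6, implant the pilot mice subcutaneously with 2 × 10⁵ cells in 100 µl PBS. Expect 50 to 100 mm³ tumors in roughly 7 to 10 days. Give three decorin plasmid and three vector, injecting 50 µl slowly, and harvest at 48 hours. Compare decorin by western blot and transgene-specific RT-qPCR, with DNase treatment and no-RT controls. Follow growth in the other four.
- In weeks 7 and 8, implant the main cohort, then randomize by volume to saline, vector or decorin, ten each. Measure blind three times weekly, calculating volume as length × width² / 2. Extraction may not remove all background, so check the vector growth curves against saline and judge decorin against vector.

If pilot expression is weak, sort out delivery before committing those 30 mice. Electroporation would be my first choice, or in vivo PEI if you lack the equipment, so check now whether your protocol covers them.

EMT6 grows fast, and controls may reach humane limits before dose six. Use the pilot curves to choose one harvest day for all groups. Fix half of each tumor for picrosirius red, CD3 and CD8 staining, and freeze half for expression. On implant days, keep cells on ice, remix before each syringe and inject within about 30 minutes.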